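Dear colleague,

Results often seem secure because our checks keep constant the very thing that would move them. In magnetic resonance studies of weak binding, tracking a single proton can put molecules in a convincing order of affinity. Track a different proton and the order may flip, for reasons still unexplained.

In protein simulation, repeated runs on one protein can give a tight estimate of which physical model performs best. But variation between proteins can outweigh the gap between models, and those runs contain none of it. Keep both in mind for your first project.

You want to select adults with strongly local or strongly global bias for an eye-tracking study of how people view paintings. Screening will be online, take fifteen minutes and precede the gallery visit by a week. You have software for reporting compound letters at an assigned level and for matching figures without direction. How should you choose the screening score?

The handy criterion would be split-half reliability, but it samples one day as those checks sample one proton or protein. You could select impressive extremes who are much nearer average when they reach the gallery.

Indeed, retest can reverse that criterion's verdict. Assigned-level bias holds together within a session but retests at 0.3-0.4, probably because of temporary states. Matching can reach about 0.7, apparently even when timed, although that rests on little evidence.

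Start with matching, interleaving 32 free choices, averaged as +1 for global and −1 for local, with 32 single-answer trials scored by reaction-time difference. Don't discard either over a low split-half, which remains very uncertain after correction at this length. Pilot twice, a week apart, and select on the bootstrapped retest correlations.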